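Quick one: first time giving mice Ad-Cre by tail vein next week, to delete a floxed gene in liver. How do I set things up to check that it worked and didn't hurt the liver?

Run a small pilot, checking deletion and injury in the same mice.

1. Use three or four floxed mice each for Ad-Cre, matched Ad-GFP or empty virus, and vehicle. Ad-Cre in wild-type mice separates Cre toxicity from your phenotype.
2. Start around 5 × 10^8 to 1 × 10^9 PFU in 100 µL saline, freshly diluted, under your approved containment. Check the titer units, because particle counts run 10 to 100 times higher.
3. Warm the tails and practice with saline first. Record any resistance or bleb, since missed injections commonly explain poor deletion.
4. Weigh daily, and measure ALT and AST at baseline, about 12 hours, around days 3 and 7, and at harvest, within your blood volume limits. Capsids can kill Kupffer cells (liver macrophages) and briefly raise enzymes early, while viral gene expression can cause later injury. The pattern varies, so check both phases against vehicle for your vector and strain. Mild, transient rises are common, but sustained values in the hundreds call for a lower dose.
5. Harvest at 10 to 14 days, fixing liver for H&E and freezing the rest. Confirm recombination by genomic PCR, then loss of expression by qPCR within the floxed exon and western blot. Check spleen and lung for specificity.

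Expect some residual floxed band even when it works, because roughly a third or more of liver cells aren't hepatocytes. If inflammation muddies the phenotype, or you need a long study, switch to AAV8-TBG-Cre at about 1 × 10^11 genome copies per mouse, which is gentler and hepatocyte selective.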